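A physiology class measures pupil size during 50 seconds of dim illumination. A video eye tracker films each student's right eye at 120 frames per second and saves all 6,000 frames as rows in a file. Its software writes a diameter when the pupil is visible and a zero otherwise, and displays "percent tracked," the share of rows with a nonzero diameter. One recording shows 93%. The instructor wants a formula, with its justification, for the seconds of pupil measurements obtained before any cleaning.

The formula depends on what the displayed percentage counts. Multiplying a quality score by duration fails when the score gives credit for time without a measurement. That happens with SMI's tracking ratio, which does not penalize samples labeled as blinks and can therefore hide long dropouts under that label. Here the percentage is simply the share of rows containing a diameter, in the only eye recorded. A blink and a dropout both produce zeros, and both lower the score. Ordinary multiplication is right, as the following steps show.

1. Begin with the number of frames. A camera running at f frames per second for T seconds produces N = f × T frames. Here N = 120 × 50 = 6,000, and all are saved, so the rows span the full recording.

2. Assign time to each frame. Each represents 1/f seconds. If n rows contain a diameter, the measured time is M = n/f.

3. Write down the displayed score. As a fraction, it is p = n/N, which rearranges to n = p × N.

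4. Substitute for n. This gives M = p × N/f. Since N/f equals T, the result is M = p × T.

5. Insert the values. The recording contains 0.93 × 50 = 46.5 seconds of pupil measurements, equivalent to 5,580 rows. The other 3.5 seconds include all the time when the pupil was not visible, whatever the reason.

6. Repeat for the class. Multiply each student's fraction by 50 seconds, and summarize the recordings with their median and minimum measured time.

Nothing in this derivation depends on whether the zeros form one long gap or many short ones, because every zero is already excluded from n. The instructor can use the displayed percentage as it stands and report 46.5 seconds measured before cleaning.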